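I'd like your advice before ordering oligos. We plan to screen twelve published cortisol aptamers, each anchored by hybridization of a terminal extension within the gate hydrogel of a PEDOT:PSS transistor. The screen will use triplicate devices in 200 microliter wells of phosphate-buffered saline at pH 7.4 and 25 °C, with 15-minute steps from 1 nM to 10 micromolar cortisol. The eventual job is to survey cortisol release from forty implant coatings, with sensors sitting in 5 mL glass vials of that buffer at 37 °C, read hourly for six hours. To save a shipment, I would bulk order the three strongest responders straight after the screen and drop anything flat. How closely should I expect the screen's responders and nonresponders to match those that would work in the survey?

My first thought is that the match should be good, since the buffer, target and device chemistry stay the same. Salt, pH and charge screening therefore shouldn't reorder the candidates.

Could the small wells hide a responder through depletion? At the bottom of the range they might, but the top step supplies 200 microliters × 10 micromolar = 2 nanomoles, probably well above the aptamer on a small gate. Slow diffusion also seems unlikely to flatten a whole titration of such a small molecule, unless the gel is thick.

Temperature is the difference I can't dismiss. These sensors generally need binding to change the aptamer's conformation, and warming from 25 to 37 °C shifts that folding balance. A strong responder could become too unfolded to bind. Conversely, an aptamer that is already folded at 25 °C could bind silently there, yet switch well when warmer. Dropping everything flat could therefore discard a useful sensor.

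The anchor is also a duplex. One that holds through a short, cool titration might shed strands over six warm hours, with little recapture from 5 mL. I can't judge that without its length and composition, and the resulting drift could resemble cortisol release.

So I expect only partial agreement, with errors possible in both directions. I'm fairly sure that response sizes will change, but unsure whether the top three will.

I would order all twelve at small scale and run the screen at 37 °C in the 5 mL vials. Before the bulk order, I would hold the leading candidates there for six hours in blank buffer, reading hourly, then add cortisol at a concentration expected from the coatings. I'd buy the three that stay stable and still respond best.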